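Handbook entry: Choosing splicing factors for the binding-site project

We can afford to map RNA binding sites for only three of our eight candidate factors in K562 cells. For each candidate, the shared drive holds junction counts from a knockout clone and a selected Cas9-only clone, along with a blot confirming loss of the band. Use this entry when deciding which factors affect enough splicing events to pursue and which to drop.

1. Before dropping any factor, quantify it in its control clone against serially diluted parental lysate on one blot, with a loading marker. Healthy selected clones can show a band yet express very little, though how commonly is unknown.
2. Mark candidates with low controls as unresolved. Their comparisons may reveal only the most sensitive targets, so ranking by hit count could discard a major regulator.
3. Retest those knockouts against parental cells and controls near the parental level, then rank. The shortlist should reflect what each factor does at its normal dose.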